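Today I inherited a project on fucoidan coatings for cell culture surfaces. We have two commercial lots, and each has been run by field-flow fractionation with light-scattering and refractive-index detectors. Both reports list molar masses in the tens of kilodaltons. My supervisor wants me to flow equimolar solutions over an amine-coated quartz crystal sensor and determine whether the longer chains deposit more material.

These molar masses come from comparing scattered light with concentration for whatever reaches the detectors. Small molecules escape through the channel membrane, and neither detector recognizes fucose or sulfate. A minor polymeric impurity could therefore supply the whole result. Before attributing deposition to chain length, I need to identify both powders as received.

1. I will record infrared spectra. A missing sulfate band at 1210–1260 cm⁻¹ would be a strong warning, while a band near 1620 cm⁻¹ would suggest uronic acids. Peaks at 1000–1100 cm⁻¹ settle little, since mannitol absorbs there as well.

2. I will hydrolyze 10 mg of each in 2 M trifluoroacetic acid at 120 °C for two hours, then dry, redissolve and filter. I will use anion-exchange chromatography with pulsed amperometric detection, calibrated with fucose, glucose, mannitol and uronic acids. Unhydrolyzed portions will expose free sugars. Fucose must be a major component, and mannuronic and guluronic acids would indicate alginate. I will calculate amounts per gram of powder, because a share of detected sugars is not purity.

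3. I will obtain carbon and sulfur by combustion, turning to plasma emission spectrometry for trace sulfur. Sulfates per sugar are about 2.25 × (%S/%C), taking residues as six-carbon units and all sulfur as bound sulfate.

4. I will check that the three results agree. With no validated pass marks, a verified fucoidan run alongside is my best guide. A lot without fucose or sulfate gets replaced, and one dominated by other substances gets described as a mixture.

5. Only then will I interpret the molar masses and consider equimolar solutions. Until that point, I will record lot numbers and mass concentrations under the description "sold as fucoidan, identity unverified."

Passing will tell me what I am putting on the sensor. Whether it makes a useful coating still needs testing.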